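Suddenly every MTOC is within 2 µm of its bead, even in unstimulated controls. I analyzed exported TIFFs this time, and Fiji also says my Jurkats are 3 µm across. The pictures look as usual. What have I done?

You've almost certainly lost or changed the pixel calibration during export. Jurkats are usually about 10 to 14 µm across, so your measurements are roughly four times too small, and "within 2 µm" really means within about 8 µm, which covers much of the cell. The pictures look normal because only the scale is wrong, and your original data should be fine.

Open one original microscope file through Bio-Formats alongside its TIFF, and compare pixel width, units and image dimensions under Image, then Properties. If the pixel counts match but the pixel widths differ, the export probably wrote a wrong value, such as a print resolution. If the TIFF has fewer pixels, say 256 across instead of 1024, it was downsampled while the old pixel size was applied. If unrelated images all show the same scale, Global is probably ticked under Analyze, then Set Scale. Untick it, restart Fiji, and check any macro for a hard-coded scale.

The cleanest fix is to remeasure from the originals. If you only have the TIFFs, enter the pixel size from the acquisition record, adjusted for any resizing, or image a stage micrometer with the same objective and settings. Check the z spacing too, since exports often lose it.

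You can rescue existing 2D distances by multiplying them by the true pixel size divided by the one Fiji used. Take that factor from the metadata rather than my estimate of four. Any 3D distances need recalculating from corrected coordinates, and any polarized calls based on a micron cutoff need redoing. Ratios of two lengths in the same plane are unaffected.

Before rerunning the batch, measure a few beads. Their known diameter gives you a built-in ruler in every image, and once they read correctly, your unstimulated MTOCs should show their usual broad range of distances.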